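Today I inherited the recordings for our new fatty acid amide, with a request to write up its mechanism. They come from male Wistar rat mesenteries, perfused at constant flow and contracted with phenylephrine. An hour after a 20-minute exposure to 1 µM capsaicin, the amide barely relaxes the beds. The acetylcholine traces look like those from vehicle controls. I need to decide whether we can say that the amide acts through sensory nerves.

Traces like these can arise in two ways. Capsaicin desensitizes the nerves, but the CGRP they discharge also opens endothelial pannexin-1 channels and shuts down most stimulated nitric oxide (NO) synthesis within the hour. I was ready to trust the acetylcholine traces, yet replacement prostanoids and surviving hyperpolarization would keep them normal either way.

That account rests on one laboratory's work, so I will look at NO directly through its share of relaxation. Companion beds will get 10 µM indomethacin, started 15 minutes ahead, then 70 mM KCl in place of equimolar sodium, then one minute of 100 nM acetylcholine. Potassium alone would leave the prostanoids working. I will test before and an hour after capsaicin or vehicle, using 300 nM SNAP to confirm that the muscle still answers NO.

Then I will retest the amide at equal phenylephrine tone under indomethacin plus 100 µM nitro-L-arginine, allowing at least 45 minutes. A surviving vehicle-minus-capsaicin difference would favour nerves, and I would corroborate it with 300 nM CGRP(8–37) in fresh beds. For now, my draft will say "capsaicin-sensitive, mediated by sensory nerves or endothelial NO."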